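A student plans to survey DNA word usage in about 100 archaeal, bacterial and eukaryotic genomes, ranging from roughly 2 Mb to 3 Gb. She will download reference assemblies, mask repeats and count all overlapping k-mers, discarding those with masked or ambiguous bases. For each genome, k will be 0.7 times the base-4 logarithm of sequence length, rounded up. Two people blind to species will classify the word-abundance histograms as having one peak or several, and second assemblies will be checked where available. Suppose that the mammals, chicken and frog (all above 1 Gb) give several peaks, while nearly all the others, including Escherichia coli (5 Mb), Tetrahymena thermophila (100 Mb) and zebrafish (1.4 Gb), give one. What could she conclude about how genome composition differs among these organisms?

The obvious reading is that the sampled tetrapods contain distinct classes of rare and common words, while most other genomes have a single continuous spread of abundances.

Genome size could undo this, since all the genomes with several peaks are large, and sparse counts can blur peaks together. However, scaling k with length keeps the average count per word high: before masking, it is roughly 75 for E. coli (k = 8), 95 for Tetrahymena (k = 10) and 330 for zebrafish (k = 11). Even with half the sequence masked, counting noise would be too small to hide well-separated peaks. Zebrafish also has the same k as chicken and a comparable amount of sequence, yet gives one peak.

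The compositional reading therefore holds. In their nonrepetitive DNA, the mammals, chicken and frog differ in word usage from nearly all the other organisms sampled, including a fish of similar genome size. CpG depletion is a plausible cause, which she could examine by grouping words by their number of CG dinucleotides.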